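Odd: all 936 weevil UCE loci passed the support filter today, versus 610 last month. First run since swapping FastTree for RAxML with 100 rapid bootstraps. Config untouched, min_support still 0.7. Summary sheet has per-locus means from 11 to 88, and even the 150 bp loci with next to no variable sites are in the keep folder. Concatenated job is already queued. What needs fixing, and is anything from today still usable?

This is almost certainly a scale mismatch. FastTree reports support from 0 to 1, while RAxML uses 0 to 100, so your cutoff now means 0.7% and even a mean of 11 passes.

- Cancel or hold the concatenated job, since its input is effectively unfiltered.
- Set min_support to 70 as a first pass, and rerun only the filter into an empty folder so that today's keeps cannot linger.
- Check that the retained count matches the summary rows at or above 70, and that the nearly invariant loci have gone. If not, check how the script parses support labels.
- Rebuild the matrix and partition file, then resubmit.

Don't expect 610 again. FastTree's default SH-like local supports are a different statistic and often run higher than bootstraps, so a mean of 70 may be harsh for short UCEs. Plot the means and compare the loci retained at 50, 60 and 70 before choosing. If you need continuity with last month, use FastTree at 0.7 for screening, but that cutoff can let weak loci through, so check how those 610 scored today. Recalibrate whenever you switch programs, even if the scales match.

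Today's alignments, RAxML trees and summary sheet are all usable. The 936-locus matrix also makes a useful unfiltered comparison, since weak loci usually do little harm in concatenation. Add a check that stops the pipeline when supports exceed 1 but the threshold is below 1.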